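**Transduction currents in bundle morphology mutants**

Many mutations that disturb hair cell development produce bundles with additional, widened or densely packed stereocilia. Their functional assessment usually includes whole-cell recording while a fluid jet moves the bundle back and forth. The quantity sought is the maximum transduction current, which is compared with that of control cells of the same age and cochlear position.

Increasing the oscillation may split such bundles before all their channels are recruited, so both gentle and forceful stimulation can understate the maximum. Hold the sinusoid at a harmless amplitude and present two equal bursts, interposing a sustained deflection toward the tallest row. Enlarge this offset cautiously until the second response ceases to grow. A second-to-first ratio of peak-to-peak currents exceeding one suggests current that oscillation alone overlooked. Take the largest reproducible response as the estimate, or as a lower bound if unsaturated. Because validation is sparse, check that any increase requires the offset.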